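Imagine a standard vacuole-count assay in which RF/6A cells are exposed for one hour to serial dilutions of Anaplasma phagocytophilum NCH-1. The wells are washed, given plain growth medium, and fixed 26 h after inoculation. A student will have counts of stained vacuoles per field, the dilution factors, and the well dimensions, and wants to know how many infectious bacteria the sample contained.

**1. How do the vacuoles seen at 26 h come to be there?**

Incoming bacteria establish primary vacuoles, which start to release progeny by exocytosis at roughly 18 h. Emptied vacuoles drop out of the count, and escaped bacteria form small new ones close by. The student therefore sees remaining primaries mixed with secondaries, totaling about one quarter of what a culture without release would show.

**2. Can the student simply multiply by four?**

No. Release continues for many hours, and the size of the gap is likely to shift with fixation time. Genome counts cannot supply the answer either, because qPCR still detects bacteria that have lost infectivity.

**3. What procedure gives a usable titer?**

Bring the wells to 105 µM chloramphenicol at 16 h and maintain it until fixation at 24 to 26 h. The primaries remain full, and reinfection is prevented. Count vacuoles positive for both DAPI and P44 in four 40× fields, choosing dilutions with under 50 per field and counts proportional to input. Then calculate units/mL as mean count × (well area ÷ field area) × fold dilution ÷ milliliters inoculated.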